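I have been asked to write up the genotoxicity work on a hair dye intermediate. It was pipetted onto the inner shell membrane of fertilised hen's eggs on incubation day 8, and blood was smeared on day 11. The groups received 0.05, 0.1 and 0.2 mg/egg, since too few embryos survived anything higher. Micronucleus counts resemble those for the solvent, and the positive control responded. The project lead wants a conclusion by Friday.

I cannot write "negative" yet. Lethality stopped this series well below 1 mg/egg, so the embryos may have died before reaching a dose that induces micronuclei. A day later they can tolerate roughly two to ten times more of some compounds.

What I need is a single application on day 9, with blood still taken on day 11. Fresh range-finding matters most, because keeping 0.2 mg as the top dose would waste any added tolerance. I will go past 2 mg/egg if the material dissolves and find the highest dose leaving at least 40% alive.

Then I will run three or more doses up to that limit, alongside solvent and positive controls. Toxic groups get up to 18 eggs, so that I can score 1,000 erythrocytes in each of six survivors. Spreading doses over days 8, 9 and 10 is tempting, but has no demonstrated detection benefit.

Support for the later dose rests on few compounds, and my range-finder will show whether ours is better tolerated. Friday's report will say "unresolved, retest planned".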